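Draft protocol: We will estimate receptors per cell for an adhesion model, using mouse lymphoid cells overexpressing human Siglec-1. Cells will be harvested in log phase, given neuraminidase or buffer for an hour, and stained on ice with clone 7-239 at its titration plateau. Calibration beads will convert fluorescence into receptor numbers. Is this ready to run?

Comments: The count rests on one binding site, in samples whose surfaces differ chemically. Any copy with that site covered goes uncounted. Likewise, an antibody can miss the protein α2δ1 in some pull-downs, possibly because sugars hide its site, while one directed elsewhere finds it.

Here the cell's own sialic acids mask Siglec-1, and neuraminidase removes them. The model would therefore be given too few receptors for untreated cells. Nanomolar binding does not protect 7-239, and a plateau does not prove complete labelling. Please revise before running.

1. Add separate tubes with 7D2, which also blocks ligand binding but changes little on desialylation.
2. Titrate on both groups.
3. Base approximate receptor numbers on 7D2.
4. Report a rise in 7-239 alone as unmasking.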